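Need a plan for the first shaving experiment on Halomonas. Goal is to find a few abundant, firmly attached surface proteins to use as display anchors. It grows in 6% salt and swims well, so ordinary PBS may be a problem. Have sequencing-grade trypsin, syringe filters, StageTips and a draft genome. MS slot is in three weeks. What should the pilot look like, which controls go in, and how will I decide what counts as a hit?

Shave briefly in buffer that matches the growth salinity, because PBS risks osmotic lysis. Try 6% NaCl, 20 mM HEPES at pH 7.5 and your medium's magnesium concentration. Trypsin is slower in high salt, so test it on BSA first.

In week one, harvest mid-log cells at 3,000 g, wash twice gently and resuspend at about OD 10. Compare 5, 15 and 30 minutes with 10 µg/mL trypsin at 30 °C, and choose the longest time that leaves plate counts (use salty diluent) and propidium iodide staining unchanged.

In week two, prepare these from three independent cultures, leaving week three for repeats:

- Shaved cells supply the candidates.
- Time-matched no-trypsin cells reveal shedding and leakage that occur without protease.
- One pooled lysate shows overall abundance.

Spin and filter the supernatants at 0.22 µm to remove swimmers. Dilute fourfold, reduce, alkylate, digest all samples overnight and desalt on StageTips.

Search against your annotated draft genome. I'd require two unique peptides, detection in all three cultures, roughly fourfold enrichment over control (or absence from it), and a predicted outer membrane barrel or lipoprotein signal. Keep that last requirement even for strong hits, because soluble secreted proteins may also appear only with trypsin, so absence from the control doesn't prove attachment. Rank by iBAQ and drop flagellar proteins, which shear off or are secreted. Peptides mapping to predicted external loops suggest fusion sites.

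If yields are poor, sequence a salt-washed outer membrane preparation, which also tests firm attachment. Confirm your best three by tagging and staining intact cells.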